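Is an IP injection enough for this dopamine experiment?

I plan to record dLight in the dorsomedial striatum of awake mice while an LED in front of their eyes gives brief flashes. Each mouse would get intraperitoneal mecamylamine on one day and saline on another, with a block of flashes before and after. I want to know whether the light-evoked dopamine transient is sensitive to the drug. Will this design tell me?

Yes, it will. There is a similar experiment in which injection can mislead you, where light drives an opsin in frontal cortical terminals in the dorsomedial striatum. That dopamine response stays essentially intact after systemic mecamylamine, although infusion at the recording site removes more than half of it.

Your mice are seeing the flashes, so you are measuring visually evoked dopamine. In this region, an injection of 10 mg/kg cuts that response by more than half, which makes it a suitable test of drug sensitivity.

Record your baseline flashes, inject 10 mg/kg, and repeat the same block 30 minutes later. Keep brightness, timing and handling identical on the saline day, and counterbalance the order. For each session, divide the mean response after injection by the mean before it, then compare the drug and saline ratios within mice.

Describe a drop as sensitivity to systemic mecamylamine, since an injection cannot show where the drug acts. That answers the question you asked, so go ahead with the injections.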